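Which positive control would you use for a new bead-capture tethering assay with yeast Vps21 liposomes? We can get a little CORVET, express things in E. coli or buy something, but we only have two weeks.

I'd use biotin and NeutrAvidin bridging, because everything can be bought and it works regardless of Rab activity. Put 1 mol% biotin-PE with a spacer in both the bead-bound and fluorescent liposomes. Incubate the liposome-coated beads with about 0.5 µM NeutrAvidin for 15 minutes, wash, then add fluorescent liposomes at around 0.1 mM lipid for 30 minutes. NeutrAvidin preblocked with free biotin is the matched negative.

That validates capture, washing and detection, but says nothing about Vps21, so add what you need from these:

- CORVET is the best biological control. Once the assay works, try 50 to 150 nM with Vps21 on both populations, comparing GTP with GDP. Use about 10 mol% PI3P in a full dilinoleoyl vacuole-mimic mix, since yeast CORVET can look inactive at the usual 1 to 2% or in plain PC/PE. I wouldn't depend on it alone, since a failure could reflect the prep or the lipids.
- A GST-tagged Vps21 effector such as Vac1 on glutathione beads can check for active Rab on your liposomes, although getting soluble protein from E. coli may use up your time.
- GST-2xFYVE expresses readily and can bridge PI3P liposomes. It's useful if biotin already anchors your first population, but avoid glutathione beads, which would bind it directly.

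Order the lipids today, including enough PI3P, settle the washes in week one and save CORVET for week two. Include beads lacking the first liposome population to reveal direct sticking, and never let the beads dry.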